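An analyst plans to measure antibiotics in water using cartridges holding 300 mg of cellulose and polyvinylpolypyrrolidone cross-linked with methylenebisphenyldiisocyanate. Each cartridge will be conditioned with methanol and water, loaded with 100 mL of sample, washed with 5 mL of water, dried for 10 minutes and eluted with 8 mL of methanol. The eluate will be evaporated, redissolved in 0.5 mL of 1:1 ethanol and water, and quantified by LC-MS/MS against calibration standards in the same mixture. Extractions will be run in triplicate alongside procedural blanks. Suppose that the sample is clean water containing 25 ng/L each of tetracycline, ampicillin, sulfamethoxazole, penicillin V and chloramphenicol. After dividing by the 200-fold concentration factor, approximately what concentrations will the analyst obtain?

We load 2.5 ng of each antibiotic, so complete recovery gives 5 ng/mL in the vial, or 25 ng/L after division. But the instrument sees only what reaches that vial, and solvent standards cannot correct for extraction losses.

Could ion suppression hide signal? With clean water, we expect that to be modest. Incomplete elution is the larger risk. Polyvinylpolypyrrolidone binds phenolic compounds and other hydrogen-bond donors strongly, while the cross-linker adds aromatic and urethane sites. Our antibiotics, especially tetracycline, can attach at several points. Although 8 mL is many bed volumes, plain methanol has no acid to change their ionisation and help release them. If everything stayed bound, our samples would look like the blanks, so clean blanks offer no reassurance.

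We should therefore expect results below 25 ng/L, probably far below for some compounds, with tetracycline a leading candidate. The exact values need a recovery test. We would compare samples spiked before and after extraction, check the flow-through, and follow the methanol with acidified solvent to see what remained bound. We would then adopt the better eluent, processing promptly to protect the penicillins, and add isotope-labelled standards before loading.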